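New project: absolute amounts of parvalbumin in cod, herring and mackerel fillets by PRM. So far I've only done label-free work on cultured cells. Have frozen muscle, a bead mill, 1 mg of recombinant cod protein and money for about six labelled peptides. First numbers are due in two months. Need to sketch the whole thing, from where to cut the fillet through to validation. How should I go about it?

I'd quantify two labelled peptides per species, using the recombinant cod protein to check recovery. Spend the first fortnight on discovery runs, because each fish has several parvalbumin isoforms. Choose peptides covering the dominant ones, avoiding methionine, cysteine and adjacent cleavage sites where possible. Order them immediately, quantified by amino acid analysis, as delivery can take a month.

Sample skinless dorsal white muscle at a fixed position near the head, ideally from six fish per species. Levels fall towards the tail and are much lower in dark muscle, which matters especially for herring and mackerel. Mince several grams, then bead mill 100 mg in 1 mL of 8 M urea, 50 mM Tris pH 8 and 5 mM EDTA, which removes the stabilising calcium.

Reduce and alkylate 50 µg, dilute below 1 M urea, add the heavy peptides and digest overnight with trypsin at 1:20. Desalt and run scheduled PRM with four or five fragments each. Record every weight and volume so you can report mg per gram wet muscle.

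Validate with a digestion time course, pellet re-extraction, matrix curves to establish quantification limits, and triplicate preps on three days. Aim for CVs below 15% and recombinant spike recovery of 80 to 120%. Cod recovery only approximates the other species, so state that and which isoforms you covered. If the peptides are late, recombinant calibration gives provisional cod numbers.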